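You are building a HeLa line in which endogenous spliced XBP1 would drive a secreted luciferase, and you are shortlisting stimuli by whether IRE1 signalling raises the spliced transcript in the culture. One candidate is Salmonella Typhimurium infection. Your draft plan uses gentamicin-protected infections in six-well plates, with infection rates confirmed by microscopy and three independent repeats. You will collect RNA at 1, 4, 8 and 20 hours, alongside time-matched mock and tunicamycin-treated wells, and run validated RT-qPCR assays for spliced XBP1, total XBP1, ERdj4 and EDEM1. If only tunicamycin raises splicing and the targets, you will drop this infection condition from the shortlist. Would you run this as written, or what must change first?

The assay records spliced XBP1 and its target transcripts averaged over a well. The intended reporter will release luciferase into medium shared by every cell in a well. Both are population measurements, so the question is whether the first could stay flat while the culture produced a useful rise in spliced transcript.

Salmonella infects only some HeLa cells, and those differ in bacterial load and in whether the bacteria are vacuolar or cytosolic. Strong splicing in a small subset could therefore disappear in bulk RNA. That would undermine a claim that infection never activates IRE1, but the reporter would suffer the same dilution. Sorting infected cells would not improve this shortlisting decision, and microscopy already excludes a failed infection.

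Timing could separate the readouts, because secreted luciferase accumulates whereas RNA turns over. However, the four harvests span entry, vacuole maturation and late replication. A pulse between them would have to leave neither residual spliced transcript nor a later rise in ERdj4 or EDEM1, making it an unpromising stimulus. Loss of heavily infected cells could weaken the last sample, but earlier harvests cover that, and reporter cultures would lose those cells too.

The remaining links are controlled. Measuring total XBP1 distinguishes increased splicing from increased transcription, while time-matched mocks account for medium changes and rising confluence. Tunicamycin shows that the cells can respond and the assays can detect it, and three independent repeats guard against one unrepresentative infection. The proposed conclusion is also suitably narrow, concerning only the condition tested.

Run the plan as written. If infection is confirmed and only tunicamycin raises splicing and the targets, this infection condition can be dropped from the shortlist with good confidence.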